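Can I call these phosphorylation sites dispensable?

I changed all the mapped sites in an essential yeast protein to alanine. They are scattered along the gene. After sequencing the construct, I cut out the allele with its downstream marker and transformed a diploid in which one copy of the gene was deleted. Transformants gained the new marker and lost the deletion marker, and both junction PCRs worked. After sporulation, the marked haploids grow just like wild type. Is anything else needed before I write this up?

Your diploid still had a wild-type copy of the gene when the fragment went in. Recombination or repair involving that copy can erase some substitutions while the marker lands correctly. Marker exchange and junction PCR establish location, and your construct sequence describes only the input. Any loss pushes the result toward normal growth. If the full allele is lethal, the living haploids will be those that lost critical changes or were otherwise rescued.

1. Before interpreting growth, amplify the whole gene from genomic DNA of haploids from several independent transformants, and sequence it. Check every substitution, particularly those near fragment ends or far from the marker. Mixed peaks suggest an extra wild-type copy. The frequency and exact mechanism of loss are not established, so only your own reads can settle this.
2. Look for four viable spores per tetrad and 2:2 marker segregation. If marked spores die, sequence the integrated allele in their parent diploid, which may hold the complete mutant.
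3. Report each strain by the changes it really carries. A reverted site is untested, and its reversion does not show that it matters.
4. If sites keep reverting, put the full allele with its native promoter on a centromeric plasmid, which needs no integration. Transform the heterozygous deletion diploid, sporulate, and recover haploids with both deletion and plasmid. Resequence the allele. Since copy number varies, compare with the wild-type gene on the same vector.
5. Check that phosphorylation fell. On immunoblots of at least three independent samples, divide shifted signal by the protein's total signal, then normalize to wild type on the same gel. This is only a proxy, and some shift may remain.
6. Seek subtler defects in pathway kinetics, localization, and backgrounds lacking parallel pathways.

If a verified strain grows normally, phosphorylation at the confirmed sites is unnecessary under your conditions. Unmapped sites could still matter.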